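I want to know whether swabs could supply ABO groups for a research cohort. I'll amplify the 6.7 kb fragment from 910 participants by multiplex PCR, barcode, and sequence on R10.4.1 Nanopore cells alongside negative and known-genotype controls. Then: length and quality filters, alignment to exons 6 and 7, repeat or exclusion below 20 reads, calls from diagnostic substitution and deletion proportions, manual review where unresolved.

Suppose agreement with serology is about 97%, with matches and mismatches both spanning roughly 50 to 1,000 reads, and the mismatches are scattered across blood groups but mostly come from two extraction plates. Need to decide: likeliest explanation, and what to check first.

The mismatches cluster on two extraction plates, which points to sample handling. Could the 20-read cutoff be too lenient? If so, errors would pile up just above it, yet they span the same 50 to 1,000 reads as the matches. Even at 50 reads, a heterozygote should give roughly 25 per allele, well clear of sequencing noise. The cutoff can stay.

The likeliest explanation is swapped or cross-contaminated samples on those plates, and the scatter across blood groups fits that. About 27 mismatches is too few for two fully scrambled plates, so I expect a partial problem, such as shifted columns. Some swaps will also be hidden by chance agreement.

First, I'll map the mismatches onto the plate layouts and check sample sheets, barcodes and extraction negatives. Clean genotypes that fit another well's serology would indicate swaps, while skewed proportions or third alleles would indicate contamination. Then I'll re-extract both plates from spare or fresh swabs. Agreement elsewhere is above 97%, so swabs look suitable for this cohort.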